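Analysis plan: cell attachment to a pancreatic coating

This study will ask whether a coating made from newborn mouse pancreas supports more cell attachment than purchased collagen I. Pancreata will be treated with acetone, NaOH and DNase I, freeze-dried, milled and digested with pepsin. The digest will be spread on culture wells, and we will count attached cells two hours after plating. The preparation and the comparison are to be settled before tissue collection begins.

The tissue will be decellularized without pretreatment. Embryonic and newborn mouse pancreas loses its three-dimensional organization in acetone, NaOH and DNase, despite the short, weak alkali bath. When an intact scaffold is the goal, the remedy is to crosslink first with the carbodiimide EDC, at 5 mM in 0.1 M MES, pH 4.7, for 5 minutes. Our material will be milled and dissolved, so none of its architecture would reach the wells in any case. Collagen and laminin remain in uncrosslinked scaffolds, and extra crosslinks could make the powder harder to digest.

1. Each litter will supply one pool of pancreata, which will be processed as an independent batch.

2. Pools will spend 2 hours in acetone, with one change at the midpoint, followed by a water rinse.

3. They will move to 10 mM NaOH until transparent, for about 20 minutes, and be rinsed again.

4. They will receive 500 U of DNase I at 37°C for 2 hours, then be washed for three days in PBS with antibiotics.

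5. A piece from each batch will be stained for nuclei and E-cadherin beside native pancreas. Remaining cellular staining will disqualify a batch. Flattened lobules or interrupted basement membranes will not.

6. Accepted batches will be rinsed in water, freeze-dried, milled, digested with pepsin in dilute acid and neutralized.

7. Wells will be coated with digest or collagen I at equal protein concentrations and given equal numbers of cells. After two hours, all wells will be washed alike and counted by someone unaware of the coating.

8. Replicate wells will be averaged, and the collagen I count from the same plate will be subtracted to give one difference per batch.

We will report the mean difference with its 95% confidence interval, and make every batch from uncrosslinked tissue.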